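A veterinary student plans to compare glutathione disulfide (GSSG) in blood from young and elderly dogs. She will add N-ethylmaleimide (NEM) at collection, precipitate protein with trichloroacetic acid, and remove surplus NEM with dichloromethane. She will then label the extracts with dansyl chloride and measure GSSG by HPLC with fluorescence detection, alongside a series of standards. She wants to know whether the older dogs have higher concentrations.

Question 1. In what kind of GSSG assay does removing NEM with dichloromethane slow the response?

Answer. It happens in DTNB/glutathione reductase cycling, where concentration is inferred from a reaction rate. With yeast enzyme and about a third of the mixture coming from extract, roughly half the rate is lost. Samples can then read low against unextracted standards. Octanol avoids nearly all of that loss.

Question 2. Does the same concern apply to these dogs' samples?

Answer. It does not. The student separates labeled GSSG on a column and measures its fluorescence, with no reductase involved. Dissolved solvent is the likely explanation for slow cycling, although leftover NEM or acid remains possible. Under any of these explanations, her assay has no cycling reaction to inhibit.

Question 3. How should she obtain her comparison?

Answer. She should block each sample promptly, process and label samples and standards alike, and mix both age groups within each run. She then converts peak areas to concentrations, corrects for dilution and compares the groups. She should keep dichloromethane and proceed as planned.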